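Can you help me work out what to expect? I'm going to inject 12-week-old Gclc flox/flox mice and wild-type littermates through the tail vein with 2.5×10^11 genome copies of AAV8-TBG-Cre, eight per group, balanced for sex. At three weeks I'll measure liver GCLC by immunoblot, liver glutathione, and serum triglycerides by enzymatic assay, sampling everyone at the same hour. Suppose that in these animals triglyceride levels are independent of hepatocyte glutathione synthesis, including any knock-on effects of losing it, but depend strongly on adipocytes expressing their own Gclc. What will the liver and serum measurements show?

The outcome depends on where Cre is expressed. AAV8 given by tail vein transduces mouse liver very efficiently, and 2.5×10^11 genome copies should reach the great majority of hepatocytes in both sexes. Some vector will reach fat, which could matter given that triglycerides depend on adipocyte Gclc. However, the TBG promoter is strongly hepatocyte-selective, and lowering adipose function would require recombination in a substantial share of adipocytes. That is not expected at this dose, so they will keep their Gclc and go on making their own glutathione.

In floxed hepatocytes, recombination should be largely complete within about a week. Three weeks allows existing GCLC protein to decay, and liver glutathione, which turns over within hours, will follow it down. Some of each will remain in non-parenchymal cells and any hepatocytes that escape. The wild-type littermates receive the same virus and Cre, so effects of the vector are shared.

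You have specified that triglycerides respond neither to hepatocyte glutathione synthesis nor to the consequences of losing it, which leaves this deletion no route to change them.

Expect the floxed mice to show a faint GCLC band and markedly reduced liver glutathione, while both remain normal in their wild-type littermates. Serum triglycerides should be about the same in the two groups, within ordinary variation between animals.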